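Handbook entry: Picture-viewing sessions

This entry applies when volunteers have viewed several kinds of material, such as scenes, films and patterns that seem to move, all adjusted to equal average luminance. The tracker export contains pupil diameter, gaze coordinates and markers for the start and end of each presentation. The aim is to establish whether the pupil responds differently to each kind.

A common practice is to delete the opening second or two as light reflex. However, categories may diverge within half a second, and deletion can turn an illusion's dip and rebound into apparent dilation.

1. Average baseline-corrected diameter from onset to offset, identically for all conditions. This matters most, because it retains the transient while the shared opening barely dilutes differences.
2. Locate the end of trace overlap in pilot data. Expect about 350 ms, but support for that figure is thin, and bright onsets may prolong the reflex.
3. Regress diameter on time over roughly 400-650 ms and compare slopes within volunteers, because a mean near zero can conceal constriction.
4. For long presentations, add early and late means chosen in advance, because lengthy averages weaken transients.
5. Show full traces and the result without the first second, so readers can judge the window's influence.
6. Include non-illusory patterns matched in luminance, colour, shape, contrast and spatial frequency, since physical features also drive pupils.
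7. Collect motion ratings afterwards. Comparing volunteers who disagree about one image, with similarly steady gaze, tests whether perception contributes.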